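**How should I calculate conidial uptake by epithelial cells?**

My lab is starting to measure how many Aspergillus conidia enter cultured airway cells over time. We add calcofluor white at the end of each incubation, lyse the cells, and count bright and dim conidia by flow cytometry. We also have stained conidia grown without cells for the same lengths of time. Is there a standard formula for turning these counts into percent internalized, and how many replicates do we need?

**Best answer**

No formula using those controls will reliably give you uptake. They tell you how conidia stain when grown alone, whereas conidia sharing a well with epithelial cells can be dim without ever entering one. The cells suppress fungal metabolism within a few hours, which probably limits stainable wall material. Serum lowers staining too. You can end up calling most conidia internal when hardly any are, with controls that look flawless.

Determine their position directly:

1. Stain all conidia before infection. Calcofluor works for this, because it now only marks where they are. Use the same serum conditions throughout.
2. Fix wells at every time point, then label cell membranes for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin.
3. Collect confocal z-stacks covering the whole cell depth. One plane can confuse a conidium on top with one inside.
4. Inspect orthogonal or three-dimensional views, and call a conidium internal only when all of it lies within the cell boundary.
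5. Score 100–200 cell-associated conidia per well, with three wells in each of three independent experiments.
6. Compute 100 × internal / (internal + surface-bound). This is not a share of the inoculum, much of which washes away.
7. Run macrophages as a positive control. Expect about 70% uptake or more in an hour.

If you add an uptake inhibitor such as cytochalasin D, first test it on conidia alone with FUN-1, because it may suppress the fungus directly. Low metabolic activity proves neither entry nor death.

The evidence for the staining problem comes from one cell line and mainly one isolate, and gating on unstained conidia might change its size. Flow could still work for you. To find out, require separate populations, bright staining of visibly external conidia in coculture, and agreement with parallel stacks, including an early time with negligible uptake. Antibody staining of external conidia needs the same checks.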